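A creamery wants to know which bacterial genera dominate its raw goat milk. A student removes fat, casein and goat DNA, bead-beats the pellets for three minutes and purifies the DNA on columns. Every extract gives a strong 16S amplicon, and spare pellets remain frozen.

Only beads were used to break these cells.

**What might that distort?** Walls probably survive beating, lowering Staphylococcus and Streptococcus shares and Shannon diversity despite strong amplicons.

**What should precede beating?** Digest with lysozyme plus mutanolysin at 37 °C, then proteinase K at 55 °C, for 30 minutes each. Findings vary between laboratories, so check digested against undigested goat milk replicates.

**Is harder beating better?** It may not be. Try gentle and hard settings on a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, and keep whichever best matches its known composition.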